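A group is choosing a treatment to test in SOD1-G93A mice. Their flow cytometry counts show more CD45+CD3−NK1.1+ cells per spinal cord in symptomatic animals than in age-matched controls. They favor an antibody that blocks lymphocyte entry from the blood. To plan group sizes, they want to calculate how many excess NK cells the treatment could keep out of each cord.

Each CD3− compartment contributes its size N times its NK1.1-positive fraction f, so the gate counts Σ(Nf). In these cords, microglia and CD45-high F4/80+ myeloid cells can contribute, with microglial Klrb1c upregulation suggesting genuine NK1.1 expression. Subtracting controls gives:

Δgate = Δ(Nf)NK + Δ(Nf)microglia + Δ(Nf)macrophages + Δ(Nf)other.

The gate can therefore grow without any extra lymphocytes. Separate myeloid cells using CD45, CX3CR1 and F4/80, and base your calculation on the difference in nonmyeloid CD3−NK1.1+NKp46+CD49b+ counts. Evidence is sparse and mixed, so measure each term in a pilot first.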